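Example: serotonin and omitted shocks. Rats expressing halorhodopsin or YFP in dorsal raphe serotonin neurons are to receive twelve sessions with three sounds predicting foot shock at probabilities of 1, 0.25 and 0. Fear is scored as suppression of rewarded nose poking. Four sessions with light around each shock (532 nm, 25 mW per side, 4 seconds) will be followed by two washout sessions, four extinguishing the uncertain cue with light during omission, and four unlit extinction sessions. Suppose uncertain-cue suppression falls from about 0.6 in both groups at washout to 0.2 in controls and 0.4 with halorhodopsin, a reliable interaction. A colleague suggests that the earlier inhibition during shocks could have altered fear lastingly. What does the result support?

Let's draw the timeline: training, light during shock, washout, light during omission, then unlit extinction. The same rats go through both manipulations, so we should ask whether they enter extinction already different. If the earlier inhibition had lastingly raised fear, we would expect to see it at washout. Both groups sit at about 0.6, with room to move in either direction. To explain the result, carryover would have to be invisible for those two sessions and then halve the decline, from 0.4 in controls to 0.2 with halorhodopsin.

We can imagine a hidden change of that kind, such as a memory that is equally strong but harder to extinguish. However, the uncertain cue already goes unshocked on three quarters of trials, so its fear level reflects a running balance between shocks and omissions. A lasting change in how either is weighed should have begun to shift that balance by washout. A purely latent effect is possible, but nothing here points to it.

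Next we look at the light, since 25 mW can warm tissue, and a visible flash previously paired with shock could itself sustain fear. The YFP rats receive the same light and the same pairings, yet they extinguish to 0.2. Those effects alone therefore cannot account for the gap.

So we read the result as support for the idea that dorsal raphe serotonin activity at the time of an omitted shock helps reduce fear to the uncertain cue. Inhibition weakens extinction without abolishing it. Because the light arrives at omission, after the cue response is measured, the effect points to updating across trials, and a gap that persists through the unlit sessions strengthens that reading. It does not establish that the neurons encode a prediction error themselves. An omission-only cohort would formally exclude latent carryover, but the matched washout already makes it the less likely explanation.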